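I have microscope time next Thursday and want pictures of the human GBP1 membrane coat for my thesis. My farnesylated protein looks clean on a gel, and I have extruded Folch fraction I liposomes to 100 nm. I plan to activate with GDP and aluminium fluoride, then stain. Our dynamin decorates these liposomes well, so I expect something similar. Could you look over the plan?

Switch to brain polar lipid extract, or add 25% cholesterol to your Folch. On plain Folch, expect mostly free discs and stacks beside bare vesicles, because GBP1 buries its farnesyl groups in its own polymers. Extra charge from phosphatidylserine or PI(4,5)P2 does not rescue binding.

Activate 10 µM protein with 0.5 mg/ml liposomes. Accept a coat when a roughly 28 nm fringe follows the vesicles and FRET between labelled protein and lipid rises on activation. Evidence is limited and results differ between labs, so test your Folch alongside polar extract before Thursday.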